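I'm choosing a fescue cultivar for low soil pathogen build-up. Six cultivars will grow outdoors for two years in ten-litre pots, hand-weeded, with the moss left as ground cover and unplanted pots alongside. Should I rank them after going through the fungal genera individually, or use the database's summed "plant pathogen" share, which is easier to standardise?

**Best answer:** Your second option gives a broad total a narrow meaning. Such totals run high whenever something else feeds them, however repeatable they are. In maize leaves given labelled carbon dioxide, the malate that eventually takes up label overstates the photosynthetic pool, probably because other pools slowly label too.

Your database likewise pools fungi that attack any plant, moss included. A cultivar whose shade suits moss could look pathogen-ridden, and you might discard your best fescue.

Go through the genera. A difference between treatments can rest largely on a single taxon whose probable host is moss. Weeding leaves that host in place, and absence from unplanted pots doesn't tie a fungus to fescue, since their microclimate differs too. Score moss cover, find which taxa drive the cultivar differences, and read up on their hosts. Then rank with and without the dominant taxa and specialists on other plants. Keep genuine fescue pathogens in the final ranking, however dominant they are.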